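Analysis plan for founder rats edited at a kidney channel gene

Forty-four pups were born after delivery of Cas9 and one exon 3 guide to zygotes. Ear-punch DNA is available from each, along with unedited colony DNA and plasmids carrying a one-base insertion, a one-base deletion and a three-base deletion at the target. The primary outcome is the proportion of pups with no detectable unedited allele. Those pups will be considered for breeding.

The outcome will be scored by nested, wild-type-specific PCR. Default conditions could underestimate it, because 1.5 mM MgCl₂ permits Taq to prime on small indels.

Templates and primers. A 400–500 bp region spanning the target will be amplified conventionally. Pups without product will be reported as unresolved. The inner pair will comprise a 20-base protospacer primer terminating on the first PAM base and a similar-Tm primer 150–200 bp downstream.

Calibration. No pup will be scored until both temperature and magnesium have been evaluated on colony DNA and all three plasmids. Evidence that temperature alone suffices is inconsistent across laboratories and requires local verification.

The annealing gradient will use ordinary master mix for 16–30 cycles and include 62–65 °C and Tm +4 °C. The accompanying titration will cover 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Its 25 µl reactions will otherwise be identical, containing 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng first-round product. Initial denaturation (95 °C, 1 minute) will precede 40–45 cycles of denaturation (95 °C, 15 seconds), annealing (near or above Tm, 10 seconds) and extension (72 °C, 40 seconds).

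Acceptance. Conditions must amplify wild type in three repeats and leave every mutant blank. Magnesium will be set just above wild-type dropout, with a narrow window anticipated around 0.8–1.0 mM. If none is reproducible, a mismatch-discriminating Taq will be evaluated. Serial dilution of wild type into mutant template will establish the detection limit, expected near 1% with low magnesium.

Scoring. Pups and wild-type controls will undergo both standard and selective reactions. Candidates must yield first-round product without a selective band, and will be sequenced to identify potentially functional in-frame alleles.

Limitations. Indels that do not touch the five bases before the PAM may be scored as unedited. Validation of the assay is limited, so any extension to blastocysts will be checked separately.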